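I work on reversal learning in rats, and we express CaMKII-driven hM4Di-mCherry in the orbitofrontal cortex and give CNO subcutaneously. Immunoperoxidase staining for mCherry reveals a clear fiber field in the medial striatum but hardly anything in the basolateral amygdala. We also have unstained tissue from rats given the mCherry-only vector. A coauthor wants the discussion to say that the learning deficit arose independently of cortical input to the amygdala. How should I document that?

Stain the mCherry-only tissue and use it to judge whether the transduced population reaches the amygdala. The fusion marks receptor accumulation, and even peroxidase amplification may leave receptor-poor axons invisible. Subcutaneous CNO can reduce their output by acting in the cortex, so a pale amygdala cannot exclude that pathway.

Check that the groups had comparable serotype, promoter, titer, volume, coordinates and survival time, and that labeled somata occupy similar areas and layers. Develop matched sections together and image them identically. Support for narrower fusion labeling is only qualitative, and it may differ in rat cortex.

If free mCherry reveals amygdala fibers, report that input as possibly inhibited. If both maps favor the striatum, report preferential targeting. Calling amygdala input spared still takes a measurement of transmitter release with and without CNO. To attribute the deficit to striatum-projecting cells, restrict hM4Di to them with a retrograde recombinase vector and retest, remembering that their collaterals remain exposed. Meanwhile, tell your coauthor that an amygdala contribution remains open.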